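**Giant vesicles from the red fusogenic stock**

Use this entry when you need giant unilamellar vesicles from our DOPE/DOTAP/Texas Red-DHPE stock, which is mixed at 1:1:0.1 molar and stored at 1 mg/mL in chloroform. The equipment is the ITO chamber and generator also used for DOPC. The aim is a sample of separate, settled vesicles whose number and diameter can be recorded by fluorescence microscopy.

1. Arrange to hold the chamber at 3 ± 1 °C, and verify this with a probe. This matters most, because the label promotes nonlamellar structures from about room temperature upward, probably tying the layers together. Uncooled runs give essentially no usable vesicles, even with plasma cleaning and stronger fields.
2. Spread 15 µL of stock on nitrogen-plasma-cleaned slides, and apply vacuum for 15 minutes to remove solvent.
3. Fit the 1 mm spacer and add 150 mM sucrose, which later makes the vesicles sink in glucose.
4. Swell cold for three hours so that the film stays lamellar. The temperature is a practical choice and has not been shown to be optimal.
5. Increase the amplitude from the DOPC value over successive cold runs. Watch the diameters, since stronger fields may reduce size.
6. Treat the coverslip with 1 mg/mL avidin for 10 minutes and rinse, to limit adhesion.
7. Dilute into osmotically matched glucose and count settled vesicles after 30 minutes at 20 °C. If the glass is bare, revisit step 1 first.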